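A worm biologist naturally assumes that a gentle spin removes only rubbish. Without detergent, though, it also brings down membranes and their proteins, sometimes more in one strain than another. Blot the cleared liquid, and a protein that has merely relocated seems depleted.

A serum chemist similarly expects solvent precipitation to remove only protein. Yet metabolite signals come out weaker unless the sample is acidified beforehand, probably because some ride into the pellet on carrier proteins. For both researchers, what a molecule holds on to can decide whether it gets measured.

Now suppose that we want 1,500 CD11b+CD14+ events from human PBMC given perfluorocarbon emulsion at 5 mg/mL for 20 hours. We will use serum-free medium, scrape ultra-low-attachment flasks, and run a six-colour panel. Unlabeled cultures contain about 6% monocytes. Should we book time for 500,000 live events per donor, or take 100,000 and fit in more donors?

Ask what our harvest abandons, since anything that attaches there becomes rarer in the sample. Our pellet, so to speak, is the flask wall. Labeled monocytes may cling to it, although they might also conceal their CD14, and nobody has settled which. The shorter run appears to offer a fourfold cushion, but could leave every donor undersampled.

Book the longer run. The measured fraction can fall 8- to 17-fold with labeling, even in these flasks and with viability intact. That size comes from limited experience, and no analogy could supply it. Planning on 5–12% of baseline gives only 300–720 monocytes from 100,000 events, whereas 500,000 reaches our target at the low end. Extra events cannot restore missing cells, so also compare absolute monocyte recovery between labeled and unlabeled flasks.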